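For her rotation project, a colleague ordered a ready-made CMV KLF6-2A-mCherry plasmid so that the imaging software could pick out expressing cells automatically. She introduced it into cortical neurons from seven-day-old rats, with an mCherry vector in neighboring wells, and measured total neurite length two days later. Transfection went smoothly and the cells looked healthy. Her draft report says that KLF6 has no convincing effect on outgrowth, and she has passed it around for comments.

The conclusion should wait until she has tested untagged KLF6. Placing this protein ahead of 2A-mCherry can erase over half of its growth effect, although the related VP16-KLF7 works there. Healthy red cells cannot reveal that loss.

She should clone wildtype KLF6 with its stop codon under CMV and prepare a matching EBFP control. Each should be co-transfected with a separate EGFP plasmid, using one part reporter to four parts test or control plasmid and equal total DNA. The software can then select green cells, nearly all of which should express both plasmids. KLF6 immunostaining will show whether the ratio needs adjusting. Keeping the same age and culture time, she should trace βIII-tubulin in at least 200 green neurons per condition and compare culture means across at least three litters.

Because the penalty is unexplained and rests on little evidence, her purchased plasmid is worth including alongside. It should stay in use only if (linked − control)/(untagged − control), calculated from mean lengths, comes out close to one.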